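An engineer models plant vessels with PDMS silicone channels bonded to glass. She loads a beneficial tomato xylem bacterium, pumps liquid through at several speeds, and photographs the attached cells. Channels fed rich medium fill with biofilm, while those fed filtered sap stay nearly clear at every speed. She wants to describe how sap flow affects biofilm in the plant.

Biofilm accumulates through attachment and growth, and is lost through detachment. Flow supplies nutrients and pulls cells away, but both effects are hard to see if few cells attach. In a plant they meet a cellulose-rich wall, which this chip lacks. Success in rich medium does not show that its walls are suitable in sap. Thus clear channels may reflect the material, and the surface must be tested before the flow.

First, she needs a wall substitute with an anchor. She dissolves sodium carboxymethyl cellulose at 10 mg/mL in 0.1 M MES, pH 5.5, adds one-third volume of ethanol, and activates it for 15 minutes with one molar equivalent of DMTMM. She adds 0.7 equivalents of dopamine hydrochloride and stirs for a day in the dark at room temperature.

Unbound reagents must then go, so she dialyzes for two days against 1% NaCl and three against water, freeze-dries, and stores at −20°C. Absorbance at 280 nm against standards should indicate about 2.5 dopamine groups per 100 glucose units.

Next, she fills channels with 0, 5, 10 or 20 mg/mL aqueous conjugate containing 20 µL of 1 M NaOH per mL. After a night at 37°C and three rinses, she verifies spare channels with Calcofluor White.

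To isolate attachment, she runs every surface in both liquids from OD600 0.1 for 24 hours at 28°C, measuring growth too. Since the coating may bind dye, each combination gets a cell-free twin.

Finally, she stains with 1% crystal violet for 25 minutes, washes three times, and calculates coverage = stained area / total area over at least ten fields, repeating with independent cultures. She varies speed on the coating that best separates cultures from blanks.

Coverage may rise severalfold, and slow flow may outperform both stagnant sap and fast flow. These expectations rest on slight evidence, and any gain could come from wettability or dopamine rather than cellulose.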